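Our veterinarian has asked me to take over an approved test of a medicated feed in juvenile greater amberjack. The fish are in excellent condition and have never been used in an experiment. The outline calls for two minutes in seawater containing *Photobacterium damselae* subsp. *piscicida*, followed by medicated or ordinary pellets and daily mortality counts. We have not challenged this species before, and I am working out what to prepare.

Those flawless skins could leave me with hardly any disease to treat. In the closely related yellowtail kingfish, a short bath kills intact fish infrequently and unpredictably, even at 10⁷ CFU/mL, while a small wound makes losses depend on dose. I should therefore sort out entry before concentration.

That rests on little evidence, and amberjack may differ, so I will check. Once wounding is approved, I will compare intact fish with fish given one 1–2 mm tail cut under anesthesia just before immersion. I will use 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL, with about 20 fish per condition split between two tanks. I want a rising response in both tanks and a dose giving 60–80% mortality. If intact fish provide that, I can skip the cut. An hour-long bath, which infects some other hosts, is another possibility.

Marked kingfish groups can usually share tanks because uninjured fish seldom catch the infection from each other. My treatment is in the feed, however, so each diet needs its own replicate tanks. Cut fish bathed in sterile seawater will show me the losses due to handling.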